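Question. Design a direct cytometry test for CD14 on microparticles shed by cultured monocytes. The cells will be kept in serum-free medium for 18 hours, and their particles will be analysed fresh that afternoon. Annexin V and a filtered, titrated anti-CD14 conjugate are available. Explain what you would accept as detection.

Model answer. Freezing damage, a common concern with vesicles, doesn't arise with fresh samples.

This test treats attached label as evidence of a particular molecule. Yet labels also attach through interactions unrelated to their target, and two similar labels can differ in how readily they do so. A stand-in may thus set the baseline too low.

If anti-CD14 is stickier than its isotype, the excess will be credited to CD14, possibly on particles that have none. A tube of antibody alone won't expose this, since it offers no particles to stick to.

Because microparticles can pass both those controls without carrying the antigen, use the same antibody on particles from cells confirmed to be CD14-negative, preferably several types. Match the medium, harvest, particle amount and antibody concentration, and include CD41 on platelet microparticles as a positive control. Examine annexin V-positive and annexin V-negative events separately. In each, accept detection only if test fluorescence minus negative particle fluorescence is consistently greater than the scatter among negative preparations.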